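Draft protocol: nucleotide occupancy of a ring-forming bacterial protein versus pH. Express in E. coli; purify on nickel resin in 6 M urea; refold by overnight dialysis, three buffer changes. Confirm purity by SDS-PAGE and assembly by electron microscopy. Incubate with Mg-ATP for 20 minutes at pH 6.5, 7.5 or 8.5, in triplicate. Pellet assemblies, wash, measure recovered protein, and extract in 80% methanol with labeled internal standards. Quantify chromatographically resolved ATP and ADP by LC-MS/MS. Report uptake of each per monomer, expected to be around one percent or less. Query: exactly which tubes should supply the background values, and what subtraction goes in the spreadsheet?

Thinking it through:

At one percent occupancy, very small sources of nucleotide matter. The obvious one is added ATP surviving the washes on plastic or in residual liquid, together with contaminating or spontaneously formed ADP. A protein-free tube with Mg-ATP estimates that. ATP fragmenting into ADP in the ion source is handled by the chromatography, and the labeled standards cover ion suppression.

Could the protein bring its own nucleotide? I'm tempted to say no after 6 M urea and dialysis. But E. coli contains millimolar ATP, and stable oligomers don't necessarily unfold completely in urea. Reassembling rings could also shelter nucleotide from dialysis. Retention by just one monomer in two hundred would rival the expected signal, and neither the gel nor the micrographs would reveal it. Methanol would release it, and a protein-free blank would leave it counted as uptake, with retained ADP looking like hydrolysis. I can't say that it is there, but the risk is substantial enough that I wouldn't assume zero. Its retention through washing could also vary with pH and mimic the trend being tested.

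So the essential background is the same refolded protein batch incubated with magnesium but no ATP. At each pH I'd run four tubes in triplicate through identical incubation, pelleting, washing and extraction: protein with ATP (A), protein without ATP (B), ATP without protein (C), and buffer alone (D), all containing magnesium.

Separately for ATP and ADP, with amounts in moles after internal standard correction, I'd enter uptake per monomer as (A − C)/nA − (B − D)/nB, where nA and nB are the moles of monomer recovered in those protein tubes. I'd propagate the errors and keep negative values. The second term is the preexisting occupancy, which I'd report alongside the result, and the difference is net uptake, since exchange of an old nucleotide for an identical new one leaves the total unchanged.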